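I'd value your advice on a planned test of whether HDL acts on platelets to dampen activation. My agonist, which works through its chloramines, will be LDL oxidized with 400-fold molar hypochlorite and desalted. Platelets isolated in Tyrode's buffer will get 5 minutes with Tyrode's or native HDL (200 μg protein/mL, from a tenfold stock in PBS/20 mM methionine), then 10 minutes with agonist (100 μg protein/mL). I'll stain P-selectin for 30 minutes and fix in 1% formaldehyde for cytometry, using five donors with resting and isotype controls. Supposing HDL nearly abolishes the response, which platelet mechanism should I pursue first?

The agonist depends on chloramines, so the first step is to count them against anything in the HDL addition that could destroy them. Taking apoB as roughly 500 kDa, 100 μg/mL is about 0.2 μM. A 400-fold hypochlorite treatment therefore gives at most 80 μM chloramine, and probably considerably less.

The tenfold HDL stock brings methionine to 2 mM in the assay, at least a 25-fold excess, whereas the Tyrode's control receives none. Methionine's thioether readily reduces chloramines. At rough rate constants of tens to hundreds per molar per second, accessible chloramines would have half-lives of seconds to tens of seconds, against a ten-minute stimulation. The storage buffer alone should therefore remove most of the agonist's activity.

HDL itself could also consume chloramines. Transfer to its amino groups is comparatively slow and largely preserves the oxidant, while spontaneous decay affects both arms equally. Its own methionines, roughly tens of micromolar, are minor beside the free methionine, although they could matter once that is removed.

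No platelet mechanism should be pursued yet, because near-abolition most likely reflects quenching by methionine and would be expected without any HDL. Resting and isotype controls cannot reveal this. Test the PBS/methionine vehicle alone at the same dilution, and exchange the HDL into methionine-free Tyrode's just before use. If inhibition survives, measure chloramine loss with HDL in a cell-free mixture, wash HDL-treated platelets before stimulation, and try a chloramine-independent agonist such as TRAP-6. Protection that persists in those platelet tests would justify examining SR-BI first.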